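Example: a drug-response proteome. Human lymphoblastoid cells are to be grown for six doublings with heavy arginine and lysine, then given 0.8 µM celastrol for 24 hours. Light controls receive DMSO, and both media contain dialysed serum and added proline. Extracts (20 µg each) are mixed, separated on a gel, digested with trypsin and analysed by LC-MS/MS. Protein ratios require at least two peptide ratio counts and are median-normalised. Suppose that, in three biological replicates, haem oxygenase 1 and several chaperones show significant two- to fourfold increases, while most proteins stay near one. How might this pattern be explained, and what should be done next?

Because only treated cells carry the heavy label, labelling effects deserve attention first. Six doublings leave roughly 2% or less of the original light protein, and added proline suppresses conversion of arginine to proline. Both residual errors lower heavy-to-light ratios, so neither would create these increases.

Dialysed serum and DMSO can mildly stress cells, but both cultures share the serum, and matched, low DMSO should not produce selective fourfold differences. Mixing before electrophoresis makes gel and digestion losses common to both.

Celastrol itself reacts with cysteines and could remove modified peptides from quantification. That would lower individual peptide ratios rather than raise several related proteins. With most proteins unchanged, median normalisation is reasonable.

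The likeliest explanation is therefore a real stress response. Electrophilic modification of KEAP1 stabilises NRF2, inducing haem oxygenase 1, while disturbed protein folding and HSP90 function activate HSF1, inducing chaperones. These increases do not identify direct drug targets. Next, confirm them by immunoblotting in unlabelled cells or by a label swap, measure early transcripts and viability across doses, and deplete NRF2 and HSF1 separately to test which increases depend on each.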